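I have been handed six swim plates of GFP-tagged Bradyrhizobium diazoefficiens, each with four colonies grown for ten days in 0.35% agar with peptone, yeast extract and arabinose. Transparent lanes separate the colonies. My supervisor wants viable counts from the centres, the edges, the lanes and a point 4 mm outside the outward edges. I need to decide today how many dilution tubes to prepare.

My instinct is to call the edge 10⁷–10⁸ cells/ml and extrapolate down to 10⁵ outside. But that borrows a visibility threshold from broth, and thin, hazy agar can hide much more. Swimmers may also run ahead without growing dense. I could be 100-fold low.

I will therefore plan for 10⁷ CFU/ml at 4 mm and 10⁸ in the lanes. These are rough, single-strain guides, so I will pilot one plate, adding distances until counts reach the detection limit. I will sample inward and take my blank from an uninoculated plate.

Each 100 µl sample goes into 900 µl of diluent for 30 seconds of vortexing, 10 minutes of shaking and another vortex. Clear samples need total dilutions of 10⁻² to 10⁻⁶, and turbid ones need to reach 10⁻⁸. I will spot 20 µl in triplicate and read after about five days.

Twenty colonies at 10⁻⁴ would mean 20/(0.02 × 10⁻⁴), or 10⁷ CFU/ml. If I catch myself calling that carryover, I should first look for green cells in the undisturbed clear agar.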